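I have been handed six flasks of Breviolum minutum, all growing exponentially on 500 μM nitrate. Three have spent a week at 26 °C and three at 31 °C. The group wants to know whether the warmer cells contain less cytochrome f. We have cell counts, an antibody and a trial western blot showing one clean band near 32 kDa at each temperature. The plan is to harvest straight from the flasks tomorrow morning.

Do these cells need any preparation before I harvest? Steady growth on plentiful nitrate would worry me if I were blotting for nitrate reductase. That enzyme can be nearly undetectable in such cultures, and getting a dependable band takes nitrogen depletion followed by a few hours of nitrate in the light.

My target, though, is cytochrome f. It is a standing part of the photosynthetic electron transport chain, and the trial blot already shows it under both conditions. Starving the cells would only add a second stress to a temperature experiment, so I will harvest as planned.

I will collect all six flasks at the same point in the light period, extract them identically and check that the cells have broken equally well. I will load equal cell equivalents, with a dilution series to confirm that the signal is in the linear range. Cytochrome f cannot be its own loading control, so a total protein stain will check loading and transfer. Then I will compare background-corrected band intensities between temperatures, counting each flask as one replicate.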